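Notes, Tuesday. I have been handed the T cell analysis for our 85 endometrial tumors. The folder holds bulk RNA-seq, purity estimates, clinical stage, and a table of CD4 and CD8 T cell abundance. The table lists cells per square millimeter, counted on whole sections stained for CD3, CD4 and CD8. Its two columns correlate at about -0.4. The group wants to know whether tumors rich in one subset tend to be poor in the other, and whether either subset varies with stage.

These numbers arise when stained cells are identified one at a time and their counts are divided by tissue area. That decides how I should read the negative correlation.

I would distrust it if the values had been fitted to bulk expression by linear-scale least squares. There, a few signature genes that are enormously expressed in tumors can dominate the squared error and shift signal between the similar CD4 and CD8 references. At r ≤ -0.3, I would drop every tumor's top signature gene from the whole analysis and refit, repeating until r exceeded -0.3.

But the RNA-seq never entered this table, so there is no fit to distort and no gene to remove. These are also densities, which are not forced to add up to a fixed total.

I will go ahead normally. I will review staining quality, plot CD4 against CD8 to see whether a few specimens drive the trend, and report the correlation with its confidence interval. Then I will compare each subset across stages. The inverse association can be reported as observed.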